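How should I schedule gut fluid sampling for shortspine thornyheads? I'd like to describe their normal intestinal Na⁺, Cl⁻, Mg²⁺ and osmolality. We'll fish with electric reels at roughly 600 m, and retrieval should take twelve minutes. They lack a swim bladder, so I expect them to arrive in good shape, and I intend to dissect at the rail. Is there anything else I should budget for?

Budget for weeks of chilled holding. Blackbelly rosefish also lack a swim bladder, yet straight after reeling from about 400 m their anterior gut fluid has upwards of three times the Na⁺ of recovered fish, around 50% greater osmolality, more Cl⁻ and less Mg²⁺. Seawater probably gets in during capture, although that hasn't been confirmed. Thornyheads may behave differently, so here is how to find out.

1. Dissect some fish on deck, taking plasma and anterior fluid. Don't treat falling Na⁺ and Cl⁻ along the intestine as proof of seawater entry, since normal absorption could also produce that.

2. Most importantly, recover other fish at the bottom temperature of your site, changing the water daily. Sample on staggered dates until values stop drifting. These are your resting estimates. Recovered rosefish have gut osmolality matching plasma, near 330 mOsm, but how well recovered fish represent wild ones feeding at depth remains open.

3. Split recovered, equally fasted fish into two groups, both in seawater containing a non-absorbed tracer. Sample one at rest and the other immediately after a twelve-minute tow with the same warming as your ascent.

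4. If towing brings seawater in, try flagging deck fish whose anterior osmolality clearly exceeds their plasma. Estimate the seawater fraction as (deck Na⁺ − recovered Na⁺) / (seawater Na⁺ − recovered Na⁺). The flag hasn't been validated and the formula assumes simple mixing, so compare both with the tracer before relying on them.

Then let the tow decide. If towed fish carry extra tracer along with higher Na⁺ and lower Mg²⁺, adopt recovered values as your baseline and describe the deck samples as affected by capture. If towing changes nothing, any gap between deck and recovered fish could still reflect feeding, pressure at depth or decompression. In that case, publish both sets and call neither the wild baseline.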